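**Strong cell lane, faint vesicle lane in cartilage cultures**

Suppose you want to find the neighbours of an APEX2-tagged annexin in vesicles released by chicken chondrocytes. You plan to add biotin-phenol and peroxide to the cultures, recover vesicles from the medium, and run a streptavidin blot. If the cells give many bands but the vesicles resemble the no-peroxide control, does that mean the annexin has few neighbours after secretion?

Suspect the labelling step first. In human HEK293 cultures overexpressing APEX2-GABARAP, on-dish treatment labels cells yet leaves vesicles without detectable biotinylation, even with the fusion present. Pelleting beforehand gives a signal there and, although untested in chondrocytes, is the first thing to try.

Clear fresh, untreated conditioned medium, concentrate it tenfold and precipitate with polymer. Label and quench the undisturbed pellet apart from the cells. Blot equal loads of labelled and no-peroxide pellets, looking for extra bands with peroxide, and use those pellet-labelled samples to pursue the annexin's neighbours.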